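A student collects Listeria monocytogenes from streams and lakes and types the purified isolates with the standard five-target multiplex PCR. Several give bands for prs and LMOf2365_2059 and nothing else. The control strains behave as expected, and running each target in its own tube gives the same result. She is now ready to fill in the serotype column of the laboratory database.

**Question 1. Do these bands restrict the isolates to 1/2b, 3b or 7?**

They do not, although that is their usual meaning. The 4b clone ST782 gives the same pattern because it lacks LMOf2365_1900. Certain 1/2a strains give it because they have lost lmo0737 and acquired LMOf2365_2059. Both groups are found in surface water, so accepting the key can overcount 1/2b and undercount 4b and 1/2a.

**Question 2. Why do her controls and repeats fail to settle the matter?**

They establish that the reactions detected the genes correctly. In these strains, however, the genes are misleading about the antigens, so every technically perfect repeat supports the same wrong serotype.

**Question 3. What should she do before making the entries?**

She should sequence the isolates and see which serotyped references they cluster with by core-genome multilocus sequence typing. She needs the clone as well as the lineage, because ST782 shares lineage I with true 1/2b. Alternatively, she can use complete O and H antiserum panels. Until then, she should write "PCR profile IIb, serotype unconfirmed."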